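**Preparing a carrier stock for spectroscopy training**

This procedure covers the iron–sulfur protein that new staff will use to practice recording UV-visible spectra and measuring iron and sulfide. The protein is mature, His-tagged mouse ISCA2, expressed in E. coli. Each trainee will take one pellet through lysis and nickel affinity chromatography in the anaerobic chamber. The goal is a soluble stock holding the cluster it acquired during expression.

Chamber purification needs rethinking when a protein precipitates under those conditions, as His-tagged mouse ISCA1 can. The protein here is ISCA2, which stays soluble and keeps its cluster anaerobically, so the ordinary procedure applies.

1. Deoxygenate the buffers and resin in advance, so that they do not carry oxygen into the preparation.
2. Lyse the cells in the chamber and clarify in sealed tubes. This keeps the extract anaerobic during centrifugation.
3. Bind the extract to nickel resin, wash, and elute with imidazole. Collect the colored fractions, since the color follows the bound cluster.
4. Record a spectrum in a sealed cuvette, and measure protein, iron and sulfide. Reports of ISCA protein loading vary from one laboratory to another, so each stock needs its own figures.
5. Freeze the stock in sealed aliquots, so that later sessions do not require repeated thawing.

There is no reason to move this preparation into air. Keep it in the chamber, and release the stock for training once the routine measurements confirm loading.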